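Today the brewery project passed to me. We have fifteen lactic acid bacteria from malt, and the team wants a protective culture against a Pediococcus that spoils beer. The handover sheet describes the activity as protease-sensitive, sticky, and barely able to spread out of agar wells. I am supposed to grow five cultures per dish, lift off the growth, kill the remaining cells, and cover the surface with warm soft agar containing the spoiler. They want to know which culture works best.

The remark about wells makes me pause. Material that hardly enters agar may still be lying on top when I pour, and could ride across the dish. Picking the biggest clear area might then reward my pouring, or a culture that merely sat downstream. The evidence for this is slight and comes from Bacteroides, so I need to check it in our organisms.

I'll outline the growth before lifting it, mark where the agar lands and flows, and keep the dishes still. Cleared footprints, tails, and outlying holes each get their own entry, and ragged ones count as possible activity. A culture lying under a tail or stray hole gets no verdict yet.

Above all, every contender must inhibit again alone on a dish, while a culture-free lawn stays intact. An untraceable hole means repeating all five. Pouring duplicates from the opposite edge will show whether tails follow the flow.

To compare strength, I'll put 5 µl drops of serially diluted, neutralized supernatant on lawns that have already set. I need a matched medium control, since acid alone can inhibit.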